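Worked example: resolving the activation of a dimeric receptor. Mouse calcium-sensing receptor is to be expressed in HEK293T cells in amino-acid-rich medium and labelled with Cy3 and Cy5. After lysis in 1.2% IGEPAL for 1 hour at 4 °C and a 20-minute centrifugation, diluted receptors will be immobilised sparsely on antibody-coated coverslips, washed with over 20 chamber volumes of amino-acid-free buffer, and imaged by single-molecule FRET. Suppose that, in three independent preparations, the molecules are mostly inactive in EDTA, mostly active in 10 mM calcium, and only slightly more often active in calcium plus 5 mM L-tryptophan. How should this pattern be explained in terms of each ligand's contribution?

Let's draw three states of the experiment: EDTA leaves the receptor mostly inactive, calcium moves most molecules across, and tryptophan adds a little. If crediting calcium turned out to be wrong, which step would have escaped all three preparations? It would be the wash, because amino-acid-free buffer doesn't prove an empty binding cleft. A retained ligand could be insufficient in EDTA, cooperate with calcium and make added tryptophan look redundant.

So how long would it have to stay? Ordinary amino acids act on this receptor at roughly high-micromolar to millimolar concentrations. Even with a slow association rate of 10,000 per molar per second, a 0.1 mM affinity gives a residence time of about a second. We have 80 minutes of lysis and centrifugation, followed by dilution and over 20 chamber volumes of washing. Cold and cleft closure could slow release, but we'd need roughly a thousandfold slowing, sustained through washing, in most molecules. Sparse receptors also provide almost no reservoir for rebinding. Tighter-binding tryptophan derivatives can accompany concentrated preparations of this receptor, so retention isn't impossible, but it is the less likely explanation under these dilute, washed conditions. Prolonged washing in EDTA before restoring calcium would probe it, since a retained cofactor should give a fading response that tryptophan restores.

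The more immediate limit is the ceiling. If calcium already activates most molecules, tryptophan has few left to recruit, however strongly it affects calcium sensitivity.

We should read the pattern as calcium being the main activator, sufficient at 10 mM without added amino acid, with tryptophan acting as a positive modulator that further stabilises the active conformation. Its small increment here needn't mean a small physiological role. We'd measure that with tryptophan alone and calcium titrations with and without it, expecting a leftward shift most visible at a few millimolar calcium.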